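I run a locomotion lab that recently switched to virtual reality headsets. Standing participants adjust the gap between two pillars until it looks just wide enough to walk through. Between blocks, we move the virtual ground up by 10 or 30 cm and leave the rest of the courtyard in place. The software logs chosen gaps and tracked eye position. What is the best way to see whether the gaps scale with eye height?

Ordinarily one divides by tracked eye height minus the ground offset, but perceived eye level can depart from the geometric horizon and rise with the ground, making that denominator misleading.

After the gap trials, redisplay each courtyard. Have participants, standing as before, position a horizontal line at apparent eye level at the pillars' distance. Average six settings, balancing high and low starts, and subtract that condition's ground height in world coordinates. Divide each person's gap by the result. Because this account has little direct support, report the geometric ratio too, and compare their stability within participants.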